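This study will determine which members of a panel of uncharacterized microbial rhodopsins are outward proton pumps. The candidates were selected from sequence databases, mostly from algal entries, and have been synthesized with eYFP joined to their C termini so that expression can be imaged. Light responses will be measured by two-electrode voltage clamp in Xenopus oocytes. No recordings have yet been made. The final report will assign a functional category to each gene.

No candidate will be scored negative from its existing fusion. Directly attached C-terminal tags, including small epitopes, can eliminate the current of a functional rhodopsin, and imaging cannot detect that failure. Removing the tag may still leave too little protein at the surface. Every silent candidate will therefore be retested in both of the following forms.

The first will be untagged, ending at its native C terminus. The second will begin with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit and the first ten residues of Coccomyxa rhodopsin. It will continue with the candidate, trimmed of any predicted N-terminal targeting peptide, and end with the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal, in that order.

These forms, the original fusion and a known pump will share oocyte batches. Each cell will receive about 30 ng of cRNA and spend two to three days at 16°C with 1 µM all-trans-retinal before recording between −120 and +30 mV.

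Outcomes will be interpreted as follows.

1. An original fusion with clear currents will be retained.
2. Activity gained solely by removing eYFP will implicate the tag.
3. Greater surface fluorescence and current with the leader will indicate probable delivery limitation.
4. Silence throughout will be entered as undetermined, pending an independent assay of untagged protein.

Classification as an outward proton pump will require current that survives substitution of N-methyl-D-glucamine for sodium and aspartate for chloride. It must remain outward over roughly pH 5.6–8.8, declining with external acidity and negative voltage. Reversal will suggest a channel and prompt a check of the clone, particularly the conserved helix III arginine.

The evidence for these construct effects is essentially limited to one protein, and whether the inserted signal acts through spacing, trafficking or both is unknown. The comparisons within batches will establish its value for each candidate.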